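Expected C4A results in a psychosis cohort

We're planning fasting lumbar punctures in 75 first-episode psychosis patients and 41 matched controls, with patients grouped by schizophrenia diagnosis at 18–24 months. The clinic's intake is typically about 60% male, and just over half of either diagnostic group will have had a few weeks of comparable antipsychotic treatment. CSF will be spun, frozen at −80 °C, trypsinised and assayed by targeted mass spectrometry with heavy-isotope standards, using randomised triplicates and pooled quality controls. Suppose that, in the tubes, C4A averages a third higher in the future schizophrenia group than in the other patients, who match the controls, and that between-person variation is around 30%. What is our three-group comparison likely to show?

Targeted mass spectrometry measures C4A-specific peptides against heavy standards, and averaging triplicates should leave analytical noise well below the 30% between-person variation. Antipsychotics could conceivably shift C4A, but both patient groups have similar exposure, so treatment would not explain a gap between them.

A one-third increase is roughly one standard deviation. If the patients split fairly evenly, giving 35–40 per group, that is about four standard errors. You will therefore very likely see a significant overall difference, with p roughly 0.001 or smaller. Corrected pairwise tests should place the future schizophrenia group above both other groups, which should be indistinguishable from each other, although individual values will overlap considerably.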